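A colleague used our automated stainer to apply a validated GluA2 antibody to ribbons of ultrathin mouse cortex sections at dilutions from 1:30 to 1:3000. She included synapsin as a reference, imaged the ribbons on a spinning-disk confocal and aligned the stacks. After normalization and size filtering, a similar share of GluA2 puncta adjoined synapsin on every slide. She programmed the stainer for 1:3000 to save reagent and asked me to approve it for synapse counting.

Each of those shares arises from two counts, detected synapses and total GluA2 puncta, and dilution shrinks both roughly together. Their ratio can hold steady across a hundredfold range while synapse detections drop two- to eightfold. I therefore could not approve the setting yet.

I asked her to compare synapses per cubic micrometer. She should convert each channel to p = Φ((intensity − mean)/SD), using that image's statistics and the standard normal cumulative distribution Φ. Next she should multiply probabilities over 0.2 × 0.2 µm, require signal in two consecutive 70 nm sections, and combine the channels within 0.6 µm. A cutoff starting at 0.9, checked visually and then held constant, gives the synapse count to divide by volume.

The stainer should use a dilution that preserves this density, unless a loss buys a substantially better synaptic share. The share is mainly useful for comparing different GluA2 antibodies. Evidence for its flatness is limited, so she should plot both quantities from her own confocal stacks.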